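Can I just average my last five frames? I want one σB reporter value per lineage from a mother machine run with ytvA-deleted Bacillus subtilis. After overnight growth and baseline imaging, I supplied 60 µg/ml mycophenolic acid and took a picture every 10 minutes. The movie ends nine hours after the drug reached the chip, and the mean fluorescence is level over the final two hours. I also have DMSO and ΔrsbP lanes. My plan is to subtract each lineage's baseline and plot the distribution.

A hasty verdict that mycophenolic acid is too slow for a simple endpoint would have you discard a perfectly good measurement. Your plan is fine.

The concern applies when someone borrows a schedule from 40 µM CCCP, which gives a transient response with a half-maximal signal at around 20 minutes. Your drug and dose take around 190 minutes to get that far, so a reading in the first hour, or even at three hours, badly understates induction. Your frames come from the ninth hour, and the mean has already stopped rising. You are on the sustained plateau, so you need no longer run and no timing correction.

Carry on with the ordinary analysis:

1. Average each lineage's frames from before the drug arrived to obtain its baseline.
2. Average its last five frames, which span 500 to 540 minutes after arrival. Using several frames reduces measurement noise.
3. Subtract the baseline from that average. The difference is the lineage's score.
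4. Process the DMSO and ΔrsbP lanes over the same frames. Little or no increase in those lanes supports a drug-specific response through the energy-stress pathway. With ytvA deleted, activation through that blue-light sensor is not a concern.
5. Flag dying cells and crowded channels, which can look falsely bright, and compare the average with and without them.
6. Plot the distribution, and report the dose, the scoring window and the elongation rate. Show the mean trace too, so readers can see that it is level.

Describe the result as plateau reporter fluorescence. Reporter maturation can smooth out fast pulses, so a steady signal does not prove that σB activity is constant from minute to minute. If you later change the dose or the device, record a fresh time course before reusing this window. For the run you have, go ahead and average those five frames.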